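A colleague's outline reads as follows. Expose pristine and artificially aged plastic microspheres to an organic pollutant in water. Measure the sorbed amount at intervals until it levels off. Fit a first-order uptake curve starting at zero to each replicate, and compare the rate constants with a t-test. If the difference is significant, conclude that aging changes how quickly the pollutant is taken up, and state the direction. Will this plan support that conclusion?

Review: Not yet. Uptake often begins with a fast rise, and a single exponential through zero then mixes two timescales. Its k can be tenfold above the slow-phase estimate, and even a threefold aging effect can reverse. A t-test cannot detect this.

Please add two fits. Use q = qe − (qe − q0)exp(−kt), freeing q0 and excluding (0,0). Regardless of q0, also integrate dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)] from zero, fitting initial rate r0 and relaxation time τ too. Present the phases separately if k falls substantially, and state a direction only if both fits support it.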